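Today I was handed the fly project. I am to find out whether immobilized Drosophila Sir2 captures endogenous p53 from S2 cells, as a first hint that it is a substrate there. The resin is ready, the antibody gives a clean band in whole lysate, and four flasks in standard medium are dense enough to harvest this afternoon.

Harvesting today could mislead me. The cells' own Sir2 may already have deacetylated p53, leaving a product my resin holds weakly, and that clean band would look just the same. Spiking the lysate with inhibitor would come too late, because the modification has to build up during growth.

I'll give two flasks 10 mM nicotinamide for 24 hours and two vehicle, then compare capture against each one's input. That dose is borrowed from mammalian cells, so I'll check viability and p53 acylation. Stronger binding would justify testing deacylation directly.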